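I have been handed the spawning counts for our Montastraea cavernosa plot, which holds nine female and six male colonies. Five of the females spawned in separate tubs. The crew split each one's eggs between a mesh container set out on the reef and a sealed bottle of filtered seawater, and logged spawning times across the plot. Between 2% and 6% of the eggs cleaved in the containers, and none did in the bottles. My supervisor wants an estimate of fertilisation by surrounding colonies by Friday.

Low counts beside empty controls make me ask whether the egg donor could have supplied the sperm. That happens in hermaphroditic corals that can self, where eggs go into the container along with their parent's sperm. Selfing can begin after the controls have been scored, so in those animals I would need larval genotypes before crediting any neighbour.

Our colonies are male or female, though, and these eggs came from females. There was no parental sperm in the tubs. Every fertilised egg has another colony as its father, and a paternity analysis would not change the figure I have been asked for. I can use the standard analysis.

1. I will match each container to its female and bottle, and confirm that the crew allowed enough time for cleavage before counting.

2. I will check that they counted regularly cleaving embryos and kept broken eggs out of that tally.

3. I will use the bottles as a check on sperm picked up during handling and on eggs dividing without sperm. They show neither, so there is nothing to subtract.

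4. I will divide cleaving eggs by total eggs scored in each container and attach a binomial confidence interval.

5. I will report the mean and spread across the five females. They are my replicates, since eggs in one container share a mother and a position.

6. I will set each value beside the deployment time and the log of which males spawned, to show how much opportunity those eggs had.

Friday's summary will say that other colonies fertilised 2% to 6% of the enclosed eggs. I will add that this describes these containers during this spawning, because freely drifting eggs may meet different amounts of sperm.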